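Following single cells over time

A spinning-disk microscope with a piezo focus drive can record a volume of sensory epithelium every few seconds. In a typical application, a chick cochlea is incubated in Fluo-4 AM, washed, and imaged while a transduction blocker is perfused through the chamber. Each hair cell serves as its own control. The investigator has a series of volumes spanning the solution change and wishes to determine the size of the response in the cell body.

Normalizing a cell to its own baseline cancels differences in loading, but it cannot cancel light that does not respond. The upper soma contains such light. Its puncta, which appear to be dye trapped in mitochondria and endocytic vesicles, remain bright without transduction, even when loading lasts only 15 minutes at room temperature.

If puncta contribute a fraction f of baseline and the cytosolic signal falls to r, the trace settles at f + (1 − f)r. A bright apical plane can thus yield a clean, nearly flat trace from a responding cell. Maximum projections are also misleading, because they favor the puncta.

The remedy is to take the trace from the basal half of the soma, as follows.

1. Set the volume to include the basal poles, and choose an exposure that leaves somata unsaturated. Bundles may need a different setting.
2. Register the volumes and reslice them along each cell's long axis.
3. Plot intensity from bundle to base in several cells before and during block, noting the depth of the persistent puncta.
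4. Place a region between the middle of the soma and a point just inside its base. Move the upper boundary down if puncta intrude, applying one rule to all recordings. Analyze bundles separately.
5. Omit intensely bright, extruding cells and cells with splayed bundles, judging damage by form.
6. Divide the region's mean intensity at each time by its baseline mean, and compare with vehicle perfusion to account for bleaching.

Distance from the bundle does not prevent a response. Channel closure hyperpolarizes the cell, which probably shuts voltage-gated calcium channels in the basolateral membrane. In chick tissue at about 0.5 mM calcium, a fall of roughly half is a reasonable guide. That figure is uncalibrated and comes from one kind of preparation, so other conditions call for fresh profiles and may give a different response.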